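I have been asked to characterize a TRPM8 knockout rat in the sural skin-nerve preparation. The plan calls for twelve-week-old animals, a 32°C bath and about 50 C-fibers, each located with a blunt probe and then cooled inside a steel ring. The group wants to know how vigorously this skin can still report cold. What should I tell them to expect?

The answer depends on the top end of a distribution, and I get only 50 draws from it. When the top end belongs to a small, distinct group, it can drop out altogether. A type making up 2% of units would be missing from about a third of samples this size.

So I expect mostly feeble responses, and I could wrongly report that nothing stronger survives. In knockout mice, probing can pass over briskly firing cold fibers, including touch-sensitive ones, probably because there are so few. I don't know that rats have them, but this plan could not rule them out.

The check is a second search, with cold as the stimulus, in knockouts and wild types alike. I'll hold the bath at 33–35°C for both searches, as the mouse fibers start firing around 32°C. With fast flow for rewarming, I'll move a small ice cube just above the corium, never touching, then isolate any responsive spot for a 60-second ramp to about 7°C. Borrowing the mouse figure, I'll allow at least 100 knockout filaments and record every blank. If a strong class exists, it should stand apart when I plot spike counts by search method. Only the probe sample will supply the percentage of responders.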